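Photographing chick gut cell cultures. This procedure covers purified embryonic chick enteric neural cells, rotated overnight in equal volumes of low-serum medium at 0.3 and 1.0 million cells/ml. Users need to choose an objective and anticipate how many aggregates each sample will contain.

Aggregates that limit their own growth can still form smaller in crowded suspensions. Quail enteric cells do so above roughly 0.5 million cells/ml.

1. Pilot both densities, because the quail evidence is thin and chick may differ.
2. Choose magnification on the dense sample, starting at 20×, since expecting equal or larger aggregates risks missing small ones.
3. Allow for more than 3.3 times the count. Given negligible division and equal incorporation and packing, multiply 3.3 by the sparse sample's mean cubed diameter divided by the dense sample's.
4. Tile whole samples to check, because aggregates settle unevenly.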